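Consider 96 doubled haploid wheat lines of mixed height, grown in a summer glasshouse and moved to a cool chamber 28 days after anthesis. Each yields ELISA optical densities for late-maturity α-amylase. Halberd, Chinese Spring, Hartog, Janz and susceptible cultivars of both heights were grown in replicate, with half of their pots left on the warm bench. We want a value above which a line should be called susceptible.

Write each log optical density as y = b + r + e, where b is the baseline, r is the genotype's expression under this treatment, and e is noise with standard deviation s.

A line with r = 0 rarely exceeds b + 3s. A cutoff estimated from controls, however, is roughly b + r(control) + 3s. Any expression in the controls thus hides an equal amount in the entries, and uneven expression widens the spread too.

We therefore need r(control) near zero after shock. Halberd and Chinese Spring cannot guarantee this, since their 7B (LMA-1) resistance can be overcome when warmth precedes cooling. Hartog and Janz usually hold.

Test that assumption in every run. Their shocked minus unshocked difference should be small, and shocked susceptibles should lie clearly higher. If so, calculate from shocked Hartog and Janz alone:

cutoff = mean(y) + 3 × SD(y).

If not, repeat the run. The multiplier is a convention requiring local validation. Findings on the tall standards vary among labs, so calculate their difference as well.

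Because r depends on temperature history, rankings can shift. Before rejecting summer-only failures, retest them unshocked with 22–23°C days and 15°C nights.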